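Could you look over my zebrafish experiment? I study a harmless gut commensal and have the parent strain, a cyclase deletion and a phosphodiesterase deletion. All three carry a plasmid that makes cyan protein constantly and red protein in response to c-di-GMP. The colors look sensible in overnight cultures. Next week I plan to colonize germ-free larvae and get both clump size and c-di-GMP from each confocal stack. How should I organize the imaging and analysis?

Your red signal comes from bacteria making extra protein as c-di-GMP rises, so the phosphodiesterase deletion probably bears the greatest load. A sensor that works in culture can disrupt such a strain's clumps in a host. Outlining them in cyan would not help, because the clumps themselves would have changed.

1. Build a second version of each strain with constitutive GFP alone.
2. Colonize separate larvae with each version at equal doses, and image after the same interval.
3. Assign most larvae to GFP, and take every size and count from them, zeros included.
4. Compare area, number and compactness within each strain, beginning with the phosphodiesterase deletion. A match in the parent does not clear the mutants.
5. For matching strains, calculate (red − background)/(cyan − background) inside cyan outlines.
6. For mismatches, use constitutive mCherry to identify the odd construct, and report gut c-di-GMP as not reliably measured. Offer culture readings as indirect evidence.

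This effect is thinly documented and its mechanism is untested. If all your strains pass, the sensor alone will do thereafter.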